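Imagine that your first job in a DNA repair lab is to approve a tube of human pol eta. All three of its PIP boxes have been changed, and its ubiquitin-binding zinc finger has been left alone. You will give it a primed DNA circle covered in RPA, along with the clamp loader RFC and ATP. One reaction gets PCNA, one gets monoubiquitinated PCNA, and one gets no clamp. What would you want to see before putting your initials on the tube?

Many of you will say that the first clamp should do nothing and the second should help. With that rule, you would bin a perfectly good protein. Both clamps push this mutant's extension below its no-clamp level. The zinc finger is there, yes, but it needs at least one PIP box to deliver a net gain.

Why should extension actually fall? We don't know. The loaded ring may obstruct the primer end, or RFC held there with it may be the culprit. You can make your decision without settling that.

Run wild type alongside, through the same three reactions, and look at it first. If the clamps don't stimulate it, fix your assay. Now look at the mutant without clamp. Is it as active as a reference preparation, and is there enough product to see a loss? Good, that lane is your yardstick for its other two.

If they are level or higher, verify the protein and the conditions. If both are lower, you haven't proved purity or identity, but you have the expected activity, so keep the tube.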